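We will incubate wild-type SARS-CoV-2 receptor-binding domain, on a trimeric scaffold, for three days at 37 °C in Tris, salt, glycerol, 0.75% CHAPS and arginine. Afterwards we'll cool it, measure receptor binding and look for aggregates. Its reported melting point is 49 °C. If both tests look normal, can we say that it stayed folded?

You are treating a concentrated additive as a bystander, but abundant molecules can tip a protein towards whichever state they bind. A sterol used in ion-channel purification probably traps blocked pores that way.

CHAPS appears to favour your domain's unfolded state, lowering its midpoint from about 49 to 37 °C. Roughly half could unfold, then refold on cooling without aggregating, so normal results could falsely reassure you.

Detergent findings vary between labs and proteins, so check folding while the sample is warm. Record tryptophan fluorescence from 20 to 95 °C in your formulation and a detergent-free control. Set the hold below where your formulation's curve leaves its baseline, which should mean about 25 °C.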